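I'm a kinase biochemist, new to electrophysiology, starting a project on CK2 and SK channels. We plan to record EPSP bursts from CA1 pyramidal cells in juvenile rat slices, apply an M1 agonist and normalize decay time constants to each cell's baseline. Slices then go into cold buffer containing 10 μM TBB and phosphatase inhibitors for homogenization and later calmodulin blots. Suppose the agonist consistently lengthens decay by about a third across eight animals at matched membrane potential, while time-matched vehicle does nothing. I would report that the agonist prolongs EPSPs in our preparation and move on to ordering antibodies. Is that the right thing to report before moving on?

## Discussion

What is actually being claimed? Only that the agonist prolongs EPSPs in this preparation. I need to ask whether anything could make that observation misleading.

Could the recordings simply drift? Washout of cell contents and changing access resistance can alter EPSP shape over time. But time-matched vehicle does nothing, so drift is an unlikely explanation.

Could depolarization explain it? M1 activation often depolarizes CA1 cells. That can lengthen EPSPs through voltage-dependent currents, including NMDA receptor current. Here the membrane potential is matched, which deals with most of that concern.

Is it one unusual cell or animal? The effect is consistent across eight animals, and each cell serves as its own baseline. A change of about a third is also plausible for muscarinic modulation.

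Does TBB interfere? It inhibits CK2, so it would matter if it were in the recording bath. Here it appears only in the cold homogenization buffer, after the recordings end. It cannot affect decay times already measured. Alongside the phosphatase inhibitors, it should help limit phosphorylation changes in the lysate.

What if the agonist raises input resistance or closes other potassium channels? Either could slow the decay without involving SK channels. But those would be ways of prolonging the EPSP, so the statement would still hold. They would matter for a claim that CK2 or SK mediates the effect. The proposed wording makes no such claim, and mechanism is the next stage of the project.

So is anything left that should delay you? I see nothing, and I am fairly confident of that. Yes, report that the agonist lengthens EPSP burst decay by about a third in your preparation, and order the antibodies.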